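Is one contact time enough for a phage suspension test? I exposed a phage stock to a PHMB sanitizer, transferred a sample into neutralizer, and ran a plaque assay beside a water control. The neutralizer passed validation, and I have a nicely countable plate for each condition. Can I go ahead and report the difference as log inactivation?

Not yet. PHMB can clump phages that remain infectious, and each clump yields one plaque, so groups of 100 could imitate two logs of kill. Neutralizer validation misses this because its phage never meets active sanitizer.

Repeat with samples at 0, 2, 10, 20 and 30 minutes, plating consecutive tenfold dilutions. Counts should drop tenfold per dilution, and titers should never rebound beyond the water control's scatter. If either expectation repeatedly fails, report "not quantifiable, aggregation suspected." Otherwise, claim only a reduction in plaque-forming units, since stable clumps can escape both checks.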